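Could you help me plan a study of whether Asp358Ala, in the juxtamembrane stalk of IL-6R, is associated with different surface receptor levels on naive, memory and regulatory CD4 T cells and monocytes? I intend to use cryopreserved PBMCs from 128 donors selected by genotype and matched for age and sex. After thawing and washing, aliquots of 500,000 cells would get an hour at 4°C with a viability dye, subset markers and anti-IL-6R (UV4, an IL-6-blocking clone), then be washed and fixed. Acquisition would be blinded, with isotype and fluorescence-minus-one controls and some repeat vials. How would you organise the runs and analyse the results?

Comparing fluorescence across genotypes assumes that each receptor binds antibody equally well. If Asp358Ala altered the UV4 epitope, lower affinity could look like lower abundance. However, an IL-6-blocking antibody is expected to bind the cytokine-binding domains, well away from residue 358 in the flexible stalk. A substantial affinity change is therefore unlikely, and a saturating concentration would further limit its effect. Titration on both homozygous genotypes is an adequate check.

Handling also might not cancel, since the substitution lies beside the cleavage site and favours shedding. Thawing stress could therefore enlarge a genotype difference. Staining at 4°C suppresses shedding, leaving mainly the brief thaw and washes, so this is more likely to modify an effect than create one. Keep that interval short and uniform, and compare fresh with frozen cells from a few donors if possible.

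The study can proceed as planned. Run about 13 batches of ten, each balanced for genotype, age and sex, with a common reference vial, one antibody lot, bead-checked settings and a fixed delay before acquisition. Place repeat vials on different days. Gate live singlets into monocytes, CD25-high CD127-low regulatory cells, and conventional naive and memory CD4 cells. Subtract each subset's background from its median fluorescence, then regress log signal on Ala allele count, adjusting for batch, age and sex. Report percentage change per allele with confidence intervals, check additivity and allow for the four comparisons. A difference can reasonably be read as surface abundance, most likely a decrease with each Ala allele.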